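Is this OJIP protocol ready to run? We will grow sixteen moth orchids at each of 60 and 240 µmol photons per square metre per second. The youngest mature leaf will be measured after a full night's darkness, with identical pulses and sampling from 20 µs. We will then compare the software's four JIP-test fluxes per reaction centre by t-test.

Leftover fast quenching is the usual objection, and your night of darkness answers it.

Look instead at the setting that your software chooses for you. A preset value that misses the truth pushes the remaining estimates off, often without making them implausible. In muscle MRI, presetting water's free diffusivity too high yields undersized fibres that still look realistic.

Your preset is zero connectivity between photosystems. Where they exchange excitation, fluorescence starts rising more slowly and the fluxes come out undersized. Your dim group will probably suffer more, although the orchid evidence covers only one cultivar. The t-tests could then certify a difference that is spurious or backwards.

Add a connectivity correction before you run. Save the readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum. For each leaf, compute VJ = (FJ−F50)/(Fm−F50), W = (F100−F50)/(FJ−F50) and WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). Its curvature is C = (WE−W)/[VJ×W×(1−WE)]. Inspect traces giving negative or extreme C, multiply each leaf's four fluxes by its own 1 + C, and report your tests with and without correction.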